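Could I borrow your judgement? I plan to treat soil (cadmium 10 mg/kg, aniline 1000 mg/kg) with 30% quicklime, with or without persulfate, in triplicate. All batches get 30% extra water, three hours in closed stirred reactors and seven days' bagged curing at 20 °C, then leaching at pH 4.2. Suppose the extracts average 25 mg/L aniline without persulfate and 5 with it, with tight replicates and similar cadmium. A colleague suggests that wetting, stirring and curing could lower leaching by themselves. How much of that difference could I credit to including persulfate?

You can credit the whole difference to including persulfate: 20 mg/L, or an 80% reduction in leached aniline relative to quicklime alone, within the uncertainty of your replicates.

Let me think through my point about the handling. Wetting and stirring could certainly lower leaching, especially as that much quicklime gets hot when it slakes. Some aniline might escape when you open the reactors, and some might oxidise or become bound during the week in bags. But both sets get the same lime, water, stirring and curing, so whatever those steps do by themselves is already reflected in the 25 mg/L. To explain the further drop to 5, the handling would have to differ between the sets, and in your plan it doesn't. If the heat and alkalinity activate the persulfate, that is part of what you gain by adding it to this mixture.

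Do the amounts make sense? Assuming 10 to 20 litres of leaching fluid per kilogram, complete release of 1000 mg/kg would give roughly 50 to 100 mg/L, somewhat less after allowing for dilution by the additives. So 25 mg/L means a substantial share of the aniline remains leachable after lime alone, leaving plenty for an oxidant to act on. A fivefold gap with tight triplicates is well beyond batch scatter. The similar cadmium fits too, since its leaching depends mainly on pH, which the lime should dominate in both sets.

My suggestion would matter if you were comparing against untouched soil and assigning all the improvement to the chemicals. For the comparison you're making, I withdraw it. Run it as planned and, if those are your numbers, report that adding persulfate to the quicklime treatment lowered leachate aniline from 25 to 5 mg/L, with little change in cadmium leaching.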